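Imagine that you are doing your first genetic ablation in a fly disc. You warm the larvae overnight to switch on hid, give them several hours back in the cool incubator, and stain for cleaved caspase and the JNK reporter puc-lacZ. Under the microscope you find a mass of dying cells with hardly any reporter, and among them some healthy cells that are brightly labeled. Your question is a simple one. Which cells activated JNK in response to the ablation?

The word that should catch your ear is "overnight." By now many cells are far into apoptosis, where the reporter is depleted, so their darkness cannot tell you that JNK stayed off. Try six hours at 30 °C, then six at 18 °C, and you should see label in the dying as well as the living. Why wait? Because straight after a short pulse, the reporter has scarcely risen. These hours are rough guides, so check against shifted discs without hid, and shorten the pulse further if heavy death still leaves only survivors labeled.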